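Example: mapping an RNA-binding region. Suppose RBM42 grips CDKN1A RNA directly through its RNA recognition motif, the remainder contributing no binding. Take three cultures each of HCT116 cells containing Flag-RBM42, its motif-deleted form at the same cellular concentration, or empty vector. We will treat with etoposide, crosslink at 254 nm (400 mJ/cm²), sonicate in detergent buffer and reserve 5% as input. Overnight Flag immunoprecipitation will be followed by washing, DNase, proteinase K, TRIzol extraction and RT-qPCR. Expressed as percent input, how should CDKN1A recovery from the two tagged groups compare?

Start with the CDKN1A RNA in the cells. Etoposide should induce it in all three groups, and if either construct changes its abundance, dividing by that culture's own input accounts for it. Deleting a domain can destabilise a protein, which would mimic lost binding, but you have specified equal cellular concentrations. Both forms also carry Flag, so there is little reason to expect very different capture.

At the UV step, a small fraction of the RNA touching the motif becomes covalently attached to full-length RBM42. The deleted form has no such contact to fix. Sonication then fragments the RNA, so you only count pieces that contain both the bound site and your amplicon. Heavy shearing with distant primers could shrink the enrichment, but ordinary sonication generally leaves fragments long enough to detect it, especially with primers near the binding region.

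During immunoprecipitation and washing, most RNA leaves in the supernatant and a little sticks to the beads in every group. The mutant could conceivably bring down CDKN1A through another RNA-binding protein, but it would have to do so nearly as efficiently as direct binding to erase the difference, and your premise gives the remainder no binding contribution.

DNase removes genomic template. Crosslinked RNA would tend to be lost at the TRIzol interphase if it still carried protein, but your proteinase K step comes first and releases it to the aqueous phase. Residual peptides can stall some reverse transcription, lowering the yield without reversing the comparison.

You should therefore see clearly higher CDKN1A recovery with full-length Flag-RBM42, with the motif-deleted form at or near the empty-vector background. The fold difference depends on crosslinking yield and washing, so it cannot be predicted from these details. With the input and immunoprecipitate processed in equivalent proportions, percent input is 5 × 2^(Ct input − Ct IP).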